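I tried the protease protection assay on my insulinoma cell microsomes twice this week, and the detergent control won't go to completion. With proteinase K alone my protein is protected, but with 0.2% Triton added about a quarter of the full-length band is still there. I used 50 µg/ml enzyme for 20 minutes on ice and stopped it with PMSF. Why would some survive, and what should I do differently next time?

Most likely 0.2% Triton isn't opening all the vesicles, because solubilisation depends on the ratio of detergent to membrane. Next time use 1%, keep the microsomes at about 0.5 to 1 mg/ml protein, and mix thoroughly. Give them 10 minutes on ice before adding the enzyme.

The next possibility is that digestion is too mild for a tightly folded or aggregated protein, which is plausible with insulinoma secretory cargo. Reprobe your existing blots for a luminal marker such as PDI. If its full-length band also survives, suspect poor access or weak enzyme. If it disappears, your protein itself is resistant.

I'd run a small trial with fresh proteinase K at 100 µg/ml for 30 minutes, on ice and at room temperature, each with and without 1% Triton, plus an untreated sample. Choose the mildest condition that clears the detergent lane while preserving protection without detergent. If the band persists, digest an aliquot in 0.5% SDS at 37°C. Clearance there supports folding or aggregation as the cause, though you would then need independent evidence of luminal location, such as glycosylation.

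Stop with 5 mM PMSF from an anhydrous stock for five minutes, then add hot sample buffer and boil immediately. Proteinase K stays active in SDS and can otherwise eat your protected band as the vesicles dissolve.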